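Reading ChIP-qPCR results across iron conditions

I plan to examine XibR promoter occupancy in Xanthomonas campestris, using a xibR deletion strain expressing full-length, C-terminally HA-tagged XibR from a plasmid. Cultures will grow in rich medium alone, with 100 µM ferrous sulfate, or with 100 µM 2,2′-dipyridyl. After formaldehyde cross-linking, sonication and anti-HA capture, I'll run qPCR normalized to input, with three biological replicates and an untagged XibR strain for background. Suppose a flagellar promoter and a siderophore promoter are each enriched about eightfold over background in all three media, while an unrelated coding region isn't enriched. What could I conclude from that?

You could conclude that XibR, as expressed in your strain, specifically occupies both the flagellar and siderophore promoters, with no detectable change in occupancy between ordinary, iron-supplemented and iron-depleted medium. That supports both as direct regulatory targets.

The controls make the binding convincing. Input normalization accounts for differences in starting DNA, the untagged strain measures what the antibody and beads recover without the epitope, and the negative coding region shows that tagged XibR is not pulling down DNA indiscriminately. An eightfold enrichment across three biological replicates is a clear signal.

Could the HA tag be distorting the picture? A tag that disrupted folding or DNA binding would be expected to weaken or abolish enrichment, whereas you would have clear recovery of two promoters and none of the control region. A nine-residue epitope is very unlikely to create new sequence specificity. The same tagged protein is also present in all three media, and nothing here suggests that it has selectively lost an iron response. The tag is therefore no reason to doubt the result.

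The similar enrichment means that iron is not acting as an on/off switch for XibR binding at these sites under your conditions. Small shifts, roughly less than twofold, could fall within ordinary ChIP variation. Occupancy also does not tell you whether a bound regulator is activating, repressing or idle, so these genes could still respond to iron through a change in the activity of bound XibR, a partner protein, or another regulator such as Fur.

To connect binding to function, measure transcripts from both promoters by RT-qPCR in the wild type, the deletion and your complemented strain in the same three media. That will show which way XibR regulates each one and whether its effect depends on iron.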